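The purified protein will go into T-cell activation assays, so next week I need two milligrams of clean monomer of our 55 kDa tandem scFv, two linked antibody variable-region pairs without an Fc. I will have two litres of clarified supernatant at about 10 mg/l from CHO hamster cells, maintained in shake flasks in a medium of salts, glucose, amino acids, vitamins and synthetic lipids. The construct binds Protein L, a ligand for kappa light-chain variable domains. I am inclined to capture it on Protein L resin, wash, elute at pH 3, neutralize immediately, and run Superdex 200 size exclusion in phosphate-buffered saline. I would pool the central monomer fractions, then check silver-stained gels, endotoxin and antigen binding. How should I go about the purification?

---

Two litres at 10 mg/l contain about 20 mg, so you need only ten percent overall recovery. Even if capture returned 60 percent and just half of that ended up in the central monomer fractions, you would have 6 mg. That leaves room to pool narrowly.

Protein L selects for kappa variable domains, so it would also capture suitable immunoglobulins or free light chains in the feed, and those could be awkward to separate later. But this medium contains no serum or added protein, and CHO cells do not make antibodies of their own. Binding of your construct is already known. Ordinary host proteins should mostly leave in the flow-through and wash, with size exclusion removing more.

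Acid elution deserves more thought, since scFvs can loosen at pH 3 and swap domains or aggregate, and multimers could cluster receptors and activate T cells spuriously. Immediate neutralization keeps that exposure short, however, and the sizing step comes afterwards. A 110 kDa dimer elutes ahead of a 55 kDa monomer on Superdex 200, while larger aggregates run earlier still. Taking the centre of the peak discards the overlapping edge, and the antigen-binding test will show whether the monomer remains functional.

I also consider contaminants that could act on the cells. Leached Protein L could crosslink the construct, but leakage is normally at trace levels, and any complex holding two scFv molecules would exceed 110 kDa and leave with the early fractions. Endotoxin could stimulate accompanying monocytes, but a mammalian culture starts with little, and you are measuring it in the final pool. The column also exchanges the elution buffer for saline that the cells tolerate.

Your purification is sound, and I think it very likely to deliver the two milligrams. Capture on Protein L, wash, elute at pH 3, neutralize at once and run Superdex 200 in phosphate-buffered saline, then pool the central monomer fractions and carry out the gel, endotoxin and binding checks you listed.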